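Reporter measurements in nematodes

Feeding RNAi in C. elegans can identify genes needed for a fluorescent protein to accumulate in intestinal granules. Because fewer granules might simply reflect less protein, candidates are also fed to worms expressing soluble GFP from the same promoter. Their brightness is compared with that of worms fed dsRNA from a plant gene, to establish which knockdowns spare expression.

Equal brightness establishes this only if the plant dsRNA is neutral. An accidental match to one worm transcript could dim the reporter, allowing similarly dim candidates to pass. Therefore, image age-matched worms fed the plant construct, an unrelated control construct, and the same bacteria making no dsRNA, repeating on separate days. If all three agree, accept the baseline. If the plant construct alone is dim, replace it and reassess the candidates. If both constructs are equally dim, suspect a general response to dsRNA and retain controls matched for dose.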